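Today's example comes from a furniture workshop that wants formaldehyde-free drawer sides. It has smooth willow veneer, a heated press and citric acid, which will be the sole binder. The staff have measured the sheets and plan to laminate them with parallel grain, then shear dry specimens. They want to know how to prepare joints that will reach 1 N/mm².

You might instinctively wet both mating surfaces, but in poplar that can make plies separate badly. The acid reacts with the wood itself, and each joint should pair coated wood with bare wood. Spray about 134 g/m² of 50% solution on one face per joint, then dry for six hours at 60 °C. Press at 180 °C, holding 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively. This advice rests on limited evidence from poplar, so shear some willow samples before committing to drawers.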